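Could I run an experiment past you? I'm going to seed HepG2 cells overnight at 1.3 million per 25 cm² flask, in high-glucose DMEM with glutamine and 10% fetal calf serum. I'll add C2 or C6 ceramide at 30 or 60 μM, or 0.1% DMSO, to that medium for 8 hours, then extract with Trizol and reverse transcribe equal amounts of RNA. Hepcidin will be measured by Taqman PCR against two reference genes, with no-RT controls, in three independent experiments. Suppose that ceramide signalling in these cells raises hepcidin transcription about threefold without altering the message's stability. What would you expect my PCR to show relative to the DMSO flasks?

The Taqman signal reflects hepcidin message relative to the reference transcripts in the recovered RNA. Genomic DNA could add signal, but the no-RT controls would expose it. If ceramide had no effect on hepcidin, the ratio to DMSO would be near one.

Toxicity could distort that ratio, since short-chain ceramides can induce apoptosis. Simple cell loss would not do so, because RNA input is equalized and expression normalized. Creating or hiding a threefold change would require widespread injury that selectively altered hepcidin or shifted both references. That is unlikely after only eight hours in well-populated flasks with 10% serum, which binds much of the lipid. Some stress at 60 μM, particularly with C6, is possible, but should not dominate.

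Message abundance also lags transcription. With a half-life of roughly two to four hours, tripled synthesis would yield about 2.5 to 2.9 times the starting level by eight hours, although a longer half-life would give less.

The PCR should therefore show hepcidin approaching threefold above the DMSO flasks, crossing threshold about 1.3 to 1.6 cycles earlier after normalization, with essentially steady reference genes and negative no-RT controls.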